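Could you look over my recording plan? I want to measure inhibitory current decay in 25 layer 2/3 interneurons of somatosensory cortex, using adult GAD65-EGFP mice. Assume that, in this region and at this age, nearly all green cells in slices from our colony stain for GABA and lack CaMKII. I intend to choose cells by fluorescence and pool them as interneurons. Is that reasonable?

Yes, it is. Green fluorescence misleads in basolateral amygdala slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice, where about a quarter of patched green cells are principal neurons and each cell needs independent identification. What matters is whether the reporter is selective where you record. Your GABA and CaMKII staining answers that for your region, colony and age, so you have no reason to enlarge the sample to allow for principal neurons. Target green cells in layer 2/3, apply your usual recording quality criteria, and report the 25 as EGFP-labeled interneurons.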